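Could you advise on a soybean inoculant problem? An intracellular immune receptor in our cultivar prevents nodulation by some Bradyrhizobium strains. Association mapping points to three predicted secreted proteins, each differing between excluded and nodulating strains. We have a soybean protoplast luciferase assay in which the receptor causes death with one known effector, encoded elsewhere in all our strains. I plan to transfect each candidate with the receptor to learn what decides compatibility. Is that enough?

Add wells containing receptor, known effector and candidate together from the start. Your nodulating strains carry something this receptor recognises, so they may succeed by suppressing the response. Mapping would find the variable suppressor and overlook the shared effector, and your pairs would give that suppressor nothing to act on. Whether mutualists do this with your receptor is unknown, so test recognition too.

Confirm that nodulating strains express the effector intact, then clone both versions of all three candidates. In each protoplast batch, measure luminescence for receptor alone (B), receptor with effector (D), and those two with each version (S). Keep your planned pairs and add receptor-free counterparts. Use the same amount of effector DNA wherever it appears, balancing totals with neutral plasmid.

Calculate rescue as (S − D)/(B − D). Suppression explains compatibility if only the nodulating version restores signal and neither version changes the baseline. If only the excluded version kills, and it needs the receptor to do so, you have ordinary recognition. Finally, compare the tested alleles with nodulation across your collection.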